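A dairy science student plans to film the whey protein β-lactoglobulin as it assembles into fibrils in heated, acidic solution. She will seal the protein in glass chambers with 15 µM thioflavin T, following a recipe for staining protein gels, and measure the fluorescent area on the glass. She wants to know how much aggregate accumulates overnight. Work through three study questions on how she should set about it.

The dye will be in the chamber while the fibrils grow, at a dose chosen for staining finished material.

**1. Why does that matter?**

With dilute, insect-derived full-length p53, 10 or 20 µM ThT in the reaction reduces the aggregation detected, whereas 1 µM shows aggregates without significantly altering their formation. Neither result can be assumed for whey fibrils, so underestimation is a risk she must check.

**2. How does she check?**

She grows parallel samples with no dye, 1 µM and 15 µM, matching the solvent. At the endpoint she images the dyed ones. She then washes the glass-bound material identically, restains every chamber at 1 µM and promptly images them all. Fibrils grown without dye must be clearly visible to serve as her reference.

**3. Which dose should she keep?**

Less aggregate than the reference points to inhibition. A 15 µM sample that first looked weaker than the 1 µM sample, but now matches the reference, points to a detection artifact. She should keep the lowest dose that was readable initially and matches the reference.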